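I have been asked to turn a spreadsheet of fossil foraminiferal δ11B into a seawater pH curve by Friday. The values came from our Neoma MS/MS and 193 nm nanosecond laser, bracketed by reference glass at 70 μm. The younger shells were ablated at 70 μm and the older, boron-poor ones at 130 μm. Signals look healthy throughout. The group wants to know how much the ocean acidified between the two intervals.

Before calculating pH, I need those older shells remeasured. On this setup, a sample beam wider than the glass beam raises δ11B, although plasma loading and older instruments suggest a fall. That would inflate the older pH and exaggerate acidification. I will request one diameter for shells and glass, with identical fluence, repetition rate and mode, and a secondary carbonate to check accuracy. Diameters should stay equal even if the shells ablate faster. The evidence for the rise is limited and its slope varies with material, so I cannot subtract a borrowed correction.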